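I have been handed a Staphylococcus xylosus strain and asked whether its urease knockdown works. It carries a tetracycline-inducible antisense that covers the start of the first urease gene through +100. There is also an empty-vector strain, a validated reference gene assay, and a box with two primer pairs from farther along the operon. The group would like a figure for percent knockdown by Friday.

What would those primers actually tell me? If the message is cut where the antisense pairs and the rest survives, both could read normal in a well-silenced strain. Their agreement would settle nothing. Moving both primers inside the targeted stretch is no better, since I would amplify the antisense and any leftover plasmid.

So the essential purchase is a pair with one primer on each side of +100: forward near +20, reverse near +180. Only message unbroken between them will count, and the antisense, having no reverse site, cannot amplify exponentially.

To map the extent of the loss, I also want a product at roughly +250 to +370 and one per later gene. The old primers may help there. For the antisense itself, I'll pair an insert primer with one in the transcribed vector sequence.

I'll collect induced and uninduced cells at an early and a late time, in case expression wanes. Each RNA gets DNase, then one random-primed reverse transcription for everything. For each amplicon separately, I'll subtract reference Ct from target Ct, take induced minus uninduced to get ΔΔCt, and report 2^(−ΔΔCt) remaining.

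What could fool me? I need to see that plasmid free of chromosomal DNA is essentially negative with the new pair, and that inducer leaves the empty-vector signal alone. Abundant antisense might also hamper the reactions and inflate the drop. I'll combine induced and uninduced RNA equally before making cDNA and look for their average in linear quantities.

If only the boundary product falls, I'll call the effect local. If later genes fall, they may share responsibility for the phenotype. If antisense appears but nothing falls, I'll test urease activity for a translational block.

Support for downstream survival is thin, and labs disagree. My side-by-side amplicons will have to show whether it happens here.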